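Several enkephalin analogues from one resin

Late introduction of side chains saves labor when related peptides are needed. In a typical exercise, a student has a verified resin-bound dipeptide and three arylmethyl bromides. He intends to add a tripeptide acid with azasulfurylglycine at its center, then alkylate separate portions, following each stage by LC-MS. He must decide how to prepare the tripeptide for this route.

The essential choice is to block the sulfonyl-bound hydrazide nitrogen temporarily. Activated with this NH free, the fragment may lose two residues and leave only its N-terminal one on most chains, though the proportion may vary with sequence.

Prepare the tert-butyl ester with Alloc at the N-terminus, and protect the hydrazide site using Fmoc-OSu. After ester cleavage with TFA, couple with diisopropylcarbodiimide and HOBt, then cap. Piperidine now reopens the site for alkylation while Alloc stays in place. Judge the coupling by mass, since shortened chains also pass a Kaiser test.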